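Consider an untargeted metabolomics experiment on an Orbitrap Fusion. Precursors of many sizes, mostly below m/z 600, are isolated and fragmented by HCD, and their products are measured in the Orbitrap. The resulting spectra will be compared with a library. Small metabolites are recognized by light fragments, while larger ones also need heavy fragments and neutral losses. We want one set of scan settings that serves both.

A recorded peak depends on both how much fragment forms and how efficiently it reaches the analyzer. Transmission probably favors a limited span tied to the first mass, F. On the Fusion, the useful upper limit is empirically about 5F, well short of the familiar 15F scan allowance.

A fragment of m/z M is therefore well detected when F ≤ M ≤ 5F, approximately. Singly charged precursors yield fragments up to nearly their own m/z. Thus F = 50, which works on a Q Exactive, degrades spectra for precursors above about 250.

Rearranging gives F ≥ H/5, where H is the heaviest fragment needed. For H = 425, F is 85, a practical general start. No single F covers both 70 and 425, so collect lighter fragments in a separate scan from 50 for small precursors.

The factor of five rests on thin evidence, and laboratories differ. Check it by acquiring standards of several sizes at F = 50, 70, 85 and 100, holding energy and ion filling constant. Keep the lowest F that preserves the absolute intensities of the required ions.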